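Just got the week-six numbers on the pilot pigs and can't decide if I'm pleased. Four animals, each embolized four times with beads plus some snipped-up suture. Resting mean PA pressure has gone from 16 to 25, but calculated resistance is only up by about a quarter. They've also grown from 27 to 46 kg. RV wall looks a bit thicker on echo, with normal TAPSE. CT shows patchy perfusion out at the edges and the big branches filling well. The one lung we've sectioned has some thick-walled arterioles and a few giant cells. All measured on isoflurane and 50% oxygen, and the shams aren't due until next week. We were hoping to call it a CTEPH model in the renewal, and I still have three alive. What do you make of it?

I'd be moderately pleased, but I wouldn't call it CTEPH. You have distal embolic disease with possible mild pulmonary hypertension, without evidence of organized thrombus or proximal obstruction. The giant cells suggest a foreign body reaction, and growth alone could explain the thicker RV.

The resistance may be better than it looks. Unindexed resistance normally falls as pigs grow, and their surface area has risen about 40%, so if your figure is unindexed, the indexed rise is roughly 75 to 80%.

I'd keep the three alive until the shams are measured, protocol permitting, then do the following:

- Compare wedge pressure, cardiac index and indexed resistance under matched anesthesia and PaCO2. Add readings near room air, since oxygen and isoflurane can mask hypertension.
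- Challenge both groups with dobutamine, because a steeper pressure-flow slope reveals lost vascular reserve.
- At necropsy, weigh RV against LV plus septum, and look for remodeling in arterioles away from the beads.

For the renewal, "chronic embolic pulmonary vascular disease with mild pulmonary hypertension" is defensible if the shams stay near 16. If they reach the low twenties, much of your rise is growth or measurement conditions.

If you need CTEPH specifically, propose proximal occlusion with long silk alone, which plugs the large arteries that beads and snippets pass through. Flush in 15 to 30 size 0 strands of 15 cm per session, singly with saline, in three weekly sessions (left, right, left), sparing the right cranial lobe. Pilot it in fresh 25 to 30 kg pigs with pressure and output stopping rules, since acute RV failure can kill.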